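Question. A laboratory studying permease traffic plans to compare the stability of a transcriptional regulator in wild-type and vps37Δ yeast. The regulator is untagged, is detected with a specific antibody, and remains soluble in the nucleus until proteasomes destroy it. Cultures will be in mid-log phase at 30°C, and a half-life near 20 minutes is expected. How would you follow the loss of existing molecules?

Model answer. A tag might alter stability, but this protein has none.

The standard method is a cycloheximide chase, which raises the question of whether the inhibitor closes a route that the protein normally takes. It does so for the permease Fur4, whose return from endosomes to the surface in vps37Δ becomes undetectable, for unknown reasons. Fur4 recycling must therefore be measured by promoter shutoff without the drug.

That error requires a protein that travels through endosomes. This regulator stays in the nucleus, so it has no such return journey to lose.

Use the ordinary chase. Add 0.1 mg/ml cycloheximide to both strains and collect equal volumes at 0, 10, 20, 40 and 60 minutes. Quantify immunoblots within their linear range, plot the natural logarithm of signal against time, and divide ln 2 by the magnitude of each slope to obtain the half-lives.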